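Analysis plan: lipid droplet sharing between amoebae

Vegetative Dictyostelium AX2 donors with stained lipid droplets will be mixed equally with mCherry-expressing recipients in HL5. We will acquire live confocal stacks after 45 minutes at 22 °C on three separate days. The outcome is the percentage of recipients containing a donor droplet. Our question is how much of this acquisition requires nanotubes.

The primary contrast will be vehicle minus 50 µM cytochalasin D, reported as cytochalasin-sensitive acquisition.

Latrunculins will not define background, because Dictyostelium nanotubes can withstand F-actin disruption, perhaps using microtubules. They occur in 5 µM latrunculin A and rise approximately 25-fold in 10 µM latrunculin B.

As this control has had little validation, we will also image 10 µM latrunculin B with and without cytochalasin D, equalizing DMSO throughout. Subtraction will proceed only if latrunculin alone yields plentiful tubes and both cytochalasin arms yield essentially none.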